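A hasty reader would acquit neutrophils of degrading an oxidation-sensitive implant, since removing nearly all of them from the blood scarcely slows its breakdown. Yet blocking oxidant production in these and related cells essentially halts it. A trickle of new recruits may be sufficient.

Equally hastily, one might judge a human neural graft by its fluorescent cells alone. Some cells silence their reporter on becoming neurons, so the graft is possibly more mature than it looks. In both cases, the conclusion depends on cells that the method overlooks.

**Exercise**

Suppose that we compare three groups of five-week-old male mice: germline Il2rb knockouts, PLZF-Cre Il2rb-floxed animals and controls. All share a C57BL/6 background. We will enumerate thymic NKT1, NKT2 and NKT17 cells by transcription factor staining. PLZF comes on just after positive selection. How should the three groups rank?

**Solution**

One group relies on an intervention catching each cell in time, and whatever stays uncaught can preserve normal function. Residual CD122 is comparable to the trickle of neutrophils, while Cre, like the graft reporter, covers developmental stages unequally. The conditional mice should therefore understate the receptor's importance, though analogy cannot say how much.

In fact, expect them to match controls, while germline knockouts have fewer of all three subsets, especially NKT1. The probable explanation is that PLZF-Cre excision is rare at stage 0, accumulates without finishing, and leaves receptor on deleted cells. Promoter onset is thus the wrong basis for a forecast. Score deletion at each stage, preferably with a reporter inside the floxed allele, and compare residual CD122 with stage-matched controls. Forecast a germline-like defect only when most cells lose the protein before the step requiring it.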